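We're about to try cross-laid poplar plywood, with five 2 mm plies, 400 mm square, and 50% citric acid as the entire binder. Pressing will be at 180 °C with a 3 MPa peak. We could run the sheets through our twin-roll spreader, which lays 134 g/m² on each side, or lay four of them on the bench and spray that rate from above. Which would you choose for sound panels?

Your options differ in more than convenience, since the spreader leaves a coating on both halves of every joint. When a treatment works by reacting with the substrate, so that the surfaces themselves must meet and bond, what helps on one side may do harm on two. Nobody has established whether the trouble comes from the position of the second coat or simply from having twice as much.

With parallel-grained poplar and citric acid, matching coated faces delaminate severely, whereas coated against uncoated bonds well. Crossed grain needs its own trial, so for plywood this is only a suspicion. If it carries over, the spreader will give you loose plies, and you could easily attribute them to the crossed layup and abandon it.

I would spray, so that treated wood always meets untreated wood. Put about 21.4 g of solution on the upper face of each of the four sheets, mark it, and dry at 60 °C for six hours. Stack them marks upward, rotating alternate sheets without flipping them, and finish with the bare fifth. Before committing your stock, press replicates of this layup beside panels with 10.7 g and with 21.4 g on each mating face, all on one schedule. Edge inspection and dry shear should show whether one-face coating is needed in plywood.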